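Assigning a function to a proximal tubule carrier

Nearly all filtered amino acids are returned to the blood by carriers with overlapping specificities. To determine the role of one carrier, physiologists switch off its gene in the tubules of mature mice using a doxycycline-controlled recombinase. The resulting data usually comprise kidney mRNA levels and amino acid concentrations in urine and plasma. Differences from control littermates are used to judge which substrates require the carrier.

Three conditions make this comparison informative.

First, the protein needs time to disappear. A stable carrier can outlive its message by weeks, so sampling straight after washout may test only a partial loss. Administer doxycycline (2 mg/mL in 2% sucrose) to all animals on days 0–10 and 28–30, and gather urine on days 35–36. Precede collection with three days of cage habituation, providing food for 16 hours from lights-off.

Second, loss must be demonstrated in cortex, which performs most reabsorption yet can lag behind medulla. Probe membranes from each region separately. Percentage depletion is 100 × (1 − knockout/control), using normalized immunoblot signals, and the goal is about 90. Transcript measurements cannot replace this test.

Third, the system must be loaded. A slight leak on normal food can become many times larger on high protein. Compare isocaloric 18% and 40% casein from day 28, with induction age held constant, and analyze all amino acids.

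Neither the shortest adequate wait nor the booster's necessity is established. Preliminary blots near weeks two, four and five should guide each new project.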